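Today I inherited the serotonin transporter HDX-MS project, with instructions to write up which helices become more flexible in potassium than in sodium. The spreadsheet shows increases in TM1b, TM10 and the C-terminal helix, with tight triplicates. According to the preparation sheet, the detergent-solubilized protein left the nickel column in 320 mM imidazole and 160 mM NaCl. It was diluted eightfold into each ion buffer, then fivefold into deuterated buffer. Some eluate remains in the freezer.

I should work out what the protein was actually sitting in. Dividing by eight and then by five gives 40 mM imidazole during equilibration and 8 mM during labeling. The potassium samples also held 20 mM and then 4 mM sodium.

Both arms received the same imidazole, but that helps only if they react alike. In this transporter it can increase exchange in these very regions under potassium while hardly touching the sodium state. Tight triplicates cannot reveal that. The evidence is narrow, with no known safe concentration, so I need to test our preparation.

I will dialyze the spare eluate into each buffer, keep detergent and lipids the same, and check binding. Then I will label both with and without imidazole, reproducing the original concentrations and pH.

For each peptide and time, my bias estimate is the potassium-minus-sodium difference with imidazole minus that without. With independent samples, its standard error is √Σ(s²/n), using each of the four conditions' standard deviation and replicate count.

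Only increases that outlast dialysis will be called ion effects. Meanwhile, my draft will state the changes and carryover, with the cause unresolved.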